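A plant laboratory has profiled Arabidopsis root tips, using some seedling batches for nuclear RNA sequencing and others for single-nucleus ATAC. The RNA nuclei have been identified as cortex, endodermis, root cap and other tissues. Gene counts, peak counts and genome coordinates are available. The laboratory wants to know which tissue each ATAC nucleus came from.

A nucleus in state s yields either transcripts x or accessible fragments y. Encoders f and g map these into one space, and transfer requires f(x) ≈ g(y) whenever the states match.

Now add a linear classifier h for RNA labels c:

L = L_integration + λ × cross-entropy(h(f(x)), c).

The new term rewards separating f(x), but g(y) never appears in it. Nothing guarantees that ATAC nuclei follow the RNA nuclei as they move. This is a plausible, unconfirmed account of why such supervision rarely improves transfer and generally makes GLUE less accurate, even for tissues present in both samples.

The default follows. Fit GLUE on unbinarized counts with peak–gene links and λ = 0. Freeze the coordinates, then give each ATAC nucleus the commonest label among the 30 closest RNA nuclei.

The argument allows exceptions, and scDML is one. To check your method, annotate ATAC nuclei independently, tune λ on some seedling batches, and compare it with zero on others, holding seeds and readout fixed. Require shared-type balanced accuracy, the average per-type recall, to rise beyond rerun noise. Lacking those annotations, retain the method's default.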